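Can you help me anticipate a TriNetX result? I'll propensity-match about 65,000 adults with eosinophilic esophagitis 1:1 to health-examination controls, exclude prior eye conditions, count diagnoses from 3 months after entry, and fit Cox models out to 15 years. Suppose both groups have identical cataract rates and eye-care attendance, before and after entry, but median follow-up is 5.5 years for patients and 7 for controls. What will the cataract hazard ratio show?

The unequal follow-up stands out, because seven years gives controls more time to collect cataract diagnoses than 5.5 years gives patients. That would distort a comparison of crude proportions. A Cox model, however, compares people who are still under observation at each event time, so shorter follow-up costs precision without shifting the estimate, provided that leaving the database is unrelated to cataract risk.

The three-month window also deserves a thought, since cataracts develop slowly and some that were present at entry will be recorded after it closes. To create an association, that backlog would have to be larger, or be uncovered faster, in one group. That could happen if an esophagitis diagnosis brought people to eye clinics more often. Here, cataract rates and eye-care attendance are identical both before and after entry, so the same number of old cataracts should surface at the same pace in each arm. Lengthening the window would remove cases from both sides and leave the ratio where it was.

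Expect a hazard ratio close to 1.0, with a confidence interval that will most likely include 1 and Kaplan–Meier curves that essentially overlap. The interval's width will depend on the number of cataracts, and the curves will get noisier towards 15 years as fewer people remain. Controls will probably have more recorded cataracts in total, simply because they were observed for longer.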